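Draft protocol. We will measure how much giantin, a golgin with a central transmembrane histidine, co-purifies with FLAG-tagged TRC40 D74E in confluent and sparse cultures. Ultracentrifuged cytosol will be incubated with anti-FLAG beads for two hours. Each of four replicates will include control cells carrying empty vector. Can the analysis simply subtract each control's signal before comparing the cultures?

Comments. Subtraction assumes that the control contains none of the activity being measured. A merely weakened control can break that assumption, reading high and erasing real signal.

Giantin invites this concern. The TRC40 groove mutant L190D/I193D sheds ordinary clients but retains golgins with a central histidine, possibly because its charged groove still accommodates them. Used as a blank, it would cancel real binding.

However, that requires a mutant bait on the beads, and empty vector supplies no tagged TRC40 at all. This control measures background, so the usual analysis stands.

1. Process each sample beside its control, matching culture density and input.
2. Subtract the control's giantin signal from the sample's.
3. Divide the remainder by the sample's bait signal.
4. Compare confluent and sparse cultures across the four replicates.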